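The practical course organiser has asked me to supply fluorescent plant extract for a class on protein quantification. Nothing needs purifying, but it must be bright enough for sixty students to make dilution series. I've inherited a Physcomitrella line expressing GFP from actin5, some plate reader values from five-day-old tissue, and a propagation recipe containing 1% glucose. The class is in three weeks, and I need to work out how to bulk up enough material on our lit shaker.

Although this is only a teaching reagent, I am still extracting an actin5-driven protein from illuminated moss. Three weeks on the inherited recipe could leave me with a small fraction of the GFP I'd otherwise get, and glucose is unlikely to repay that in tissue. Sucrose is no safer. Readings from five-day-old material can't tell me what will remain by class day.

The glucose comes out, then. I'll use Knop with microelements and 1 g/L MES at pH 5.5, starting six flasks at about 100 mg dry weight per litre. Three will receive 10 µM 1-naphthaleneacetic acid early on. If I want auxin's boost I have to try auxin, because the caulonema that sugar produces is no sign of good expression.

Twice a week I'll extract weighed samples and read fluorescence, subtracting a wild-type blank. Signal per gram times total fresh weight will identify the best flasks, even if auxin slows growth. I'll freeze extract as I go in case the peak comes early. I can't be certain GFP responds like other products, but only a full-length comparison would persuade me to restore the sugar.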